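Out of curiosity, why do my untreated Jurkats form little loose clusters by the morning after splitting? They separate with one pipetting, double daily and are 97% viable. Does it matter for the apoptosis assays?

That's normal Jurkat behaviour, and it won't harm your assays. They carry adhesion molecules that make them stick lightly to one another, and daughter cells tend to stay together in an undisturbed flask. Loose clusters, daily doubling and 97% viability describe a healthy culture.

A few habits will keep the apoptosis results consistent:

- Pipette gently before counting and plating, and remix the suspension every few rows, because clusters settle faster than single cells.
- Resuspend just before flow cytometry and gate on singlets, since a live cell stuck to a dying one can read as a single positive event. Avoid hard vortexing, as apoptotic cells are fragile.
- Keep cultures between about 0.1 and 1 million cells per ml, and use them at a similar density each time, because overgrowth changes both background death and sensitivity.
- Skip EDTA as a declumping agent when staining with annexin V, which needs calcium to bind.

You may notice that treated wells lose their clusters as the cells die, which is a handy early visual clue. Clumping only deserves attention if it becomes stringy or resists pipetting, especially alongside slower growth or falling viability, as that usually means dead cells are releasing DNA.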